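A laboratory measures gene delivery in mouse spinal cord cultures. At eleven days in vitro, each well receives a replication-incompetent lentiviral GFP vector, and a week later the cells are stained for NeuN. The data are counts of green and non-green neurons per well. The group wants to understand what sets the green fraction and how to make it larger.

Each green neuron records a particle that reached the membrane, entered and expressed its cargo. Let m be infectious units added per cell, a the chance of reaching the membrane, and s the chance of succeeding thereafter. With independent events and similar cells, the labelled fraction is roughly f = 1 − exp(−mas).

A dark neuron may therefore be fully transducible but poorly accessible. Maturing neurons deposit a hyaluronan mesh with pores that can be narrower than the vector, which would lower a. Raising m leaves that obstacle standing, while digesting the mesh should raise f at the same vector dose.

To do this, make bovine testicular hyaluronidase at 90 U/mL in complete medium on the day. Combine one volume with two volumes of conditioned medium plus vector, giving 30 U/mL, and leave everything in place for 48 hours or longer.

The equation omits toxicity. Extra death is not expected at 10–30 U/mal, but 300 U/mL kills most cells. Transfer to spinal neurons is uncertain, so measure f, survival and morphology at 0, 10 and 30 U/mL.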